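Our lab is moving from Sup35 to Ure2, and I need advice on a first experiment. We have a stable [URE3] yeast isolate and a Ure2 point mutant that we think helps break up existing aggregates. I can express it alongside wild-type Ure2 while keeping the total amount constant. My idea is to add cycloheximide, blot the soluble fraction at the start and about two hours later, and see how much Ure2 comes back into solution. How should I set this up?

First measure what soluble Ure2 does in this isolate without the mutant, because that is your baseline. Aggregates go on capturing monomer after translation stops. If capture outpaces release, the pool shrinks, and an effective mutant may merely hold it level. Waiting for an increase would miss that.

Use this pilot to choose the interval and verify that your soluble fraction is monomeric. Then sample at least five log-phase cultures per strain. Divide each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride, an Hsp104 inhibitor, and sample again. Measure total Ure2 too, so that degradation is not mistaken for capture.

Compute R = soluble after / soluble before. You need statistical support for two differences: mutant R above wild-type R, and mutant R lowered by guanidine. The mutant need not exceed 1. A decline that returns with guanidine shows that the soluble protein can still be captured.

This reasoning rests on one Sup35 mutant and a kinetic model. Check on semi-denaturing agarose gels that guanidine also limits Ure2 polymer shrinkage before trusting that control.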